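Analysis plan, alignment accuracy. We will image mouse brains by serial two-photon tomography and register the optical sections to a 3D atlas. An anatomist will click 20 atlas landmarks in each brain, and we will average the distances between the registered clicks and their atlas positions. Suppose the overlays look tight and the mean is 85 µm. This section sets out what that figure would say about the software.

We will label it combined annotator and algorithm error. In accurately registered hindbrain sections simulated from a Nissl atlas, an expert's error can be several times the algorithm's, and our images may share that problem. Reclicking cannot reveal consistent bias. The anatomist, blinded, and the software will therefore both process an atlas-derived stack with known transforms. We will report each one's error against the truth beside the combined score, treating the software's as probably optimistic. If the anatomist's error approaches 85 µm, we will conclude that our score probably reflects the limit of marking.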